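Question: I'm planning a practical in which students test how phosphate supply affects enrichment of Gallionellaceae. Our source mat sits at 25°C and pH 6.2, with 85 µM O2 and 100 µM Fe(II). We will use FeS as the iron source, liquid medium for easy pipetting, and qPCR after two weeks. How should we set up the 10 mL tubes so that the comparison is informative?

Best answer: Start by asking where the cells will spend those two weeks. Anything that encrusts itself in mineral is unlikely to stay suspended, and if it comes to rest where one essential is missing, varying a different essential may show very little.

Here the crust is iron oxide and the missing essential would be oxygen. With FeS across the whole bottom, the cells probably settle onto an almost anoxic bed. All your treatments could then enrich poorly, and students might decide that phosphate makes no difference when oxygen was the limit.

Divide the floor between a slanted FeS plug and an exposed shelf of plain agarose. Pour 1.5 mL of sterile medium with 0.5% agarose and wait half an hour. Autoclave a 1:1 mixture of FeS suspension and medium with 1.3% agarose. Prop the tubes at 45°, run 0.7 mL down one side, and let it harden without covering the base. Add 4 mL of liquid that copies the site's sodium, potassium, magnesium and calcium, with 0.3 mM phosphate as your reference treatment. Leave air under the cap.

Before term, monitor uninoculated tubes for two weeks, using a microelectrode for O2 and a colorimetric assay for Fe(II). Take both measurements at the shelf, and tune plug size or liquid depth toward the mat's values.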